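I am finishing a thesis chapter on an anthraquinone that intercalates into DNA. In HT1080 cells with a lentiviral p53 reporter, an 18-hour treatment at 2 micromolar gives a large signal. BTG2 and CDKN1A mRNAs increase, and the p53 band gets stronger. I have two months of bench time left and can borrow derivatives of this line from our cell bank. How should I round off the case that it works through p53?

An integrated reporter and an endogenous gene are both packaged in nucleosomes, so a compound that loosens nucleosomes can induce both without p53. Your two readouts may share that cause, and a stronger band does not show that p53 is required.

Spend your time on a matched p53 knockout carrying the same reporter, preferably pooled clones. Blot it after drug treatment, when any remaining p53 will be visible. Dominant-negative p53 would give an independent check.

Treat both genotypes with a tight dilution series around 2 micromolar, then repeat the reporter and qPCR. Run bleomycin for DNA damage without histone eviction, expecting a reporter response only with p53 present. Run aclarubicin for chromatin damage, expecting one either way. Correct for cell number, make sure knockout readings clear background, and give both the ratio to vehicle and the difference from it.

If knockout eliminates induction, you have your case. Otherwise, describe a p53-independent component and examine the micrococcal nuclease ladder alongside comet assays. Other groups' results are mixed, so leave the conclusion open until you have tested it.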